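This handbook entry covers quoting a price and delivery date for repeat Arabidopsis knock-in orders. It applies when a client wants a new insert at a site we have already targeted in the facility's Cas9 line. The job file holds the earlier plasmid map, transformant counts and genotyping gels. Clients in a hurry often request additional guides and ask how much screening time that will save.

1. Calculate the precise rate p from correct full-length alleles amplified with primers outside both arms, because junction positives can conceal poor yield.
2. If one cassette gave a few percent, quote that design. Extras, identical or different, may add no cutting and reduce precise yield severalfold. Reserve them for poorly targeted sites.
3. Cost and schedule 3/p transformants, which gives a 95% chance of at least one event.
4. Check any requested alternative beside the original before promising savings, because evidence is limited and mixed across laboratories.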